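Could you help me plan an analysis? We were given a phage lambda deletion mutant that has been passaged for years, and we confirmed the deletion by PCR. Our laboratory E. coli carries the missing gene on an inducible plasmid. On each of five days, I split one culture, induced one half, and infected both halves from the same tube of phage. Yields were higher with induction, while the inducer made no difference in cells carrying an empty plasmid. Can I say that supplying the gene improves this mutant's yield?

Yes, an ordinary paired analysis will address that claim.

Donated, long-passaged viruses cause trouble when a mutant stock is compared with a separate parent or repaired stock. Those can have the correct target alleles yet differ by a dozen or more protein-altering mutations, so both working stocks need whole-genome sequencing before the edit gets the credit. Your two infections came from the same tube. Whatever else that phage carries is present on both sides and cannot by itself explain the gap, so this comparison needs no further sequencing.

I would proceed as follows.

1. For each day, subtract the log10 uninduced yield from the log10 induced yield.
2. Calculate the mean of the five differences. Its 95% confidence interval is the mean plus or minus 2.78 standard errors.
3. Raise ten to the power of the mean and of each limit to obtain fold changes.
4. Present the empty plasmid control alongside, analysed in the same way.

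If the fold change interval lies above one, report that expressing the gene increases this mutant's yield.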